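This method is for purifying recombinant A-type iron–sulfur carriers with the cluster they acquired in E. coli. Working anaerobically throughout can lose the preparation: His-tagged mouse ISCA1 can precipitate anaerobically, even though its paralog ISCA2 can be purified that way. Purified in air, this ISCA1 holds nearly one [2Fe–2S] cluster per dimer and loads apo-ferredoxin and apo-aconitase.

The cause of the precipitation is unknown. The two proteins' clusters might respond differently to redox conditions, or a marginally soluble protein might precipitate through differences in temperature, timing or concentration.

Purify mouse His-ISCA1 in air and His-ISCA2 anaerobically. One way to prepare ISCA1 is to induce with 0.5 mM IPTG overnight at 20 °C, then sonicate in 50 mM Tris-HCl pH 8, 50 mM NaCl, 0.1% Triton X-100, 5 mM DTT and 1 mM PMSF. Clarify at 4 °C, load onto Ni-NTA equilibrated in that buffer without DTT or PMSF, and elute with 200 mM imidazole. Look for absorption bands at 320 and 420 nm and just under one iron and one sulfide per monomer. Even in air, solubility can vary and yield can be roughly eightfold below ISCA2's.

Choose the assay atmosphere separately. One option is anaerobic transfer, which works with air-purified ISCA1. Include a reductant such as DTT for [4Fe–4S] acceptors like aconitase.

This behavior applies to mature, N-terminally His-tagged mouse ISCA1 in low-salt Tris with detergent. Its cluster is already [2Fe–2S] inside aerobically grown E. coli, though that need not be the mitochondrial form. Results on ISCA1 cluster loading and transfer differ between labs, so check both in your own preparation.

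Anaerobic purification remains right for oxygen-sensitive clusters, which air can alter while leaving the protein loaded. Air can convert [4Fe–4S] to [2Fe–2S] in hepatitis B HBx and move some of yeast Fep1's cluster to different cysteines, so cluster yield alone can mislead.

For another protein, tag or buffer, split one pellet, purify the halves in air and anaerobically with matched buffers, temperature and timing, and compare UV-visible spectra first, adding Mössbauer or resonance Raman spectroscopy if needed. If only air works, confirm the cluster type independently, for example by whole-cell Mössbauer spectroscopy of induced and uninduced ⁵⁷Fe-labeled cultures. Otherwise, choose the higher recovery of soluble, cluster-loaded protein when the spectra match, and default to anaerobic purification when they differ.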